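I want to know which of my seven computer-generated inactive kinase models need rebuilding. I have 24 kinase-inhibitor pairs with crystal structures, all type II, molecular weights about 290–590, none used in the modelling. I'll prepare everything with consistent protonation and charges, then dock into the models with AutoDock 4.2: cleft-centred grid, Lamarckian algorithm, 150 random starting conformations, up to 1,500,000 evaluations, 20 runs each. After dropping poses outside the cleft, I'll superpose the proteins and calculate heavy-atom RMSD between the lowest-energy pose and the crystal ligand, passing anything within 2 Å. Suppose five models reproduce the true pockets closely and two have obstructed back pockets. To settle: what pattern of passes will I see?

I'll start with what a type II inhibitor needs. It stretches from the hinge, past the gatekeeper, into the back pocket opened by the DFG-out shift. If that pocket is obstructed in a rigid receptor, the crystal pose clashes, so the ligand must shift, flip or sit elsewhere, usually well beyond 2 Å.

Could the search or scoring also fail with a correct receptor? For individual ligands it could, especially the largest and most flexible, where 1,500,000 evaluations may not converge or a reversed pose may score slightly better. To erase the distinction, though, that would have to happen for most ligands of a good model. These compounds are largely rigid rings joined by amides or ureas, and the narrow channel, with hydrogen bonds at the hinge, the αC glutamate and the DFG backbone, strongly constrains them. With 20 runs each, I expect scattered misses.

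I also notice that 24 pairs give only three or four per model on average. One miss could therefore mislead for a kinase represented by a single ligand, but overlaying the crystal ligand on the already superposed model would show whether there is a real clash.

I expect the five accurate models to pass for most of their inhibitors, with occasional failures among the bulkier or more flexible ones, and the two obstructed models to pass few or none. I'd rebuild the two that fail consistently, whose poses should leave the back pocket unoccupied.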